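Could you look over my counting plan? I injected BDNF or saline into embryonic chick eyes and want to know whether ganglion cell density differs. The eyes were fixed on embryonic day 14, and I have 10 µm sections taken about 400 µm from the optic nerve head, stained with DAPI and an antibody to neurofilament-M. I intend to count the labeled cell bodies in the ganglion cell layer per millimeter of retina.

Your stain suits this question. Neurofilament-M misleads in younger retina, around days 3–6, when precursors of all neuronal classes briefly express it and some migrate in among the ganglion cells. It also lingers in peripheral precursors after the center has matured.

You sampled central retina on day 14. By day 8, labeling there has already narrowed to ganglion, horizontal and bullwhip cells and the fiber layers. Horizontal and bullwhip cell bodies sit in the inner nuclear layer, outside your counting region, so go ahead as planned.

Match the embryos by stage, code the slides and keep the same quadrant and distance from the nerve head. Using constant imaging settings, count each DAPI-stained nucleus in the ganglion cell layer that has labeled cytoplasm around it, ignoring passing axon bundles. Divide by the length of retina examined. Average several nonadjacent sections per embryo, then compare groups with embryos as your replicates. Check that nuclear size is similar between groups, as you would for any section count, and report the density of neurofilament-positive ganglion cells.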